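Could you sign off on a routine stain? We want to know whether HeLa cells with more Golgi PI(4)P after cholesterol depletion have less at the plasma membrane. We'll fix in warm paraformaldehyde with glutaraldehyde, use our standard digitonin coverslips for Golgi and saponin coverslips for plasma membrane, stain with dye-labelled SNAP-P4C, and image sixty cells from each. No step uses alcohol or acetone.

Solvent extraction is the usual fear with lipids, but your fixation is entirely aqueous. I'd look instead at the two sets of coverslips, an arrangement inherited from another detection reagent. Workarounds tend to outlive the tools that needed them, and their costs stay too.

Yours comes from PI(4)P antibodies, which largely miss one pool in each detergent. It puts your two measurements in different cells, so you could compare population averages but never get the cell-by-cell relationship you want.

Recombinant SNAP-P4C doesn't need that split. For unknown reasons, it labels plasma membrane, Golgi and endosomes together in cold saponin. Fix for 20 minutes with 4% paraformaldehyde and 0.2% glutaraldehyde, prewarmed to 37°C, and quench. Stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA, then wash cold and post-fix in 2% paraformaldehyde. Include markers for all three compartments, and plot Golgi against plasma membrane intensity with one point per cell.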